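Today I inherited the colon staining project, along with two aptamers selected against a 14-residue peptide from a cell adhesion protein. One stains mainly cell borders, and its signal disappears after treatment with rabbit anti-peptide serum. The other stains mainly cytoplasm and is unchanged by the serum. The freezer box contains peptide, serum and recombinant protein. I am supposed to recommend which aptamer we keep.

My instinct is to discard the cytoplasmic one, but that assumes the serum covers all fourteen residues. An epitope might take up only seven. The different pattern cannot decide it either, because fixation and compartment affect exposure. I will see whether heat retrieval brings the patterns together.

What I most need to know is whether this aptamer binds peptide already held by antibody. I will put the serum's antibodies on protein A beads, give half 3 µM peptide for an hour, and wash three times. Each aptamer gets an hour at 1 µM with each preparation. After three more washes, I will elute with 0.15 M NaOH, add equimolar HCl and run qPCR. With separate epitopes, copies with peptide divided by copies without should rise only for the cytoplasmic aptamer.

That leaves the tissue. Premixing 250 nM aptamer with fifty times as much recombinant protein, in molar terms, should suppress staining without affecting an unrelated aptamer. If a pull-down and antibody blot also agree, I will recommend keeping both, while noting that extra targets remain possible.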